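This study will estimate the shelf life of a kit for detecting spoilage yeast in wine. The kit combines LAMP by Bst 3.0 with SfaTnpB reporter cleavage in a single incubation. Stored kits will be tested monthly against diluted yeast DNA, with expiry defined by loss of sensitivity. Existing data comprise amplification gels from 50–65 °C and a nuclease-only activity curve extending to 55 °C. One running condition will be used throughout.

Incubation temperature will be settled before baseline, because an overheated assay cannot measure ageing reliably. Repeated reporter cleavage makes gel-invisible amplification sufficient, so the optimum may lie below both LAMP's customary range and the nuclease's limit. Complete reactions will be scanned at 42–54 °C in two-degree increments and scored by reporter signal over no-template controls. Primers and polymerase will be diluted if inhibitory, and cooler settings retested on template dilutions. The setting consistently detecting the lowest input with negative controls will be locked. We anticipate 46–48 °C, although evidence across primer sets is limited.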